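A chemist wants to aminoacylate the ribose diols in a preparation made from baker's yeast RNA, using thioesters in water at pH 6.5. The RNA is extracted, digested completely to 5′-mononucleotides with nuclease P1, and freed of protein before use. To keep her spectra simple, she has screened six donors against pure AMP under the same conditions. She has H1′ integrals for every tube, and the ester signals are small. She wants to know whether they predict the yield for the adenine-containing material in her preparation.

Each acceptor molecule contributes one H1′ proton, so fully relaxed integrals are proportional to concentration. The esterified fraction is therefore

Y = (2′-ester + 3′-ester + bis-ester integrals) / total H1′ integral.

With excess donor at concentration D, early conversion follows Y ≈ kDt, where k is the acceptor's rate constant and t is time. Under matched conditions, it follows that

Y(model) / Y(target) ≈ k(model) / k(target).

A model is fair when this ratio is near one. For the end of an intact RNA, AMP makes it much smaller. That terminus carries a phosphodiester, while AMP's more highly charged monoester suppresses acylation, probably through a higher diol pKa. Plain adenosine would then be the better model.

Here, however, the RNA has been completely digested. The adenine-containing target is AMP itself, so the two rate constants are the same. She should keep AMP, calculate Y as usual, and accept the low yields as her prediction. Switching to adenosine would probably overstate them. Because results with this chemistry vary between labs, she should check her best donor on a portion of the digest.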